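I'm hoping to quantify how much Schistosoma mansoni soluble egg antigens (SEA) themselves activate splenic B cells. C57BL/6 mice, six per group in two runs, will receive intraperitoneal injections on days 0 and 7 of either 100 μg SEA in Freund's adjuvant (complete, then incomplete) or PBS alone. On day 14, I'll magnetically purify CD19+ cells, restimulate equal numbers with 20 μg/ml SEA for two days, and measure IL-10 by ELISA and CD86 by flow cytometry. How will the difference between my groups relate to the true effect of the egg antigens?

Secreted IL-10 and surface CD86 report the activation state and composition of the cultured cells, without identifying what activated them. The groups here differ in two respects, because one receives both SEA and Freund's adjuvant while the other receives neither.

Complete Freund's adjuvant contains killed mycobacteria in mineral oil. Given intraperitoneally, it causes weeks of inflammation, stimulates innate receptors, enlarges the spleen and alters its B cell subsets. The incomplete boost renews the irritation a week before harvest. These changes can affect both CD86 and the capacity to make IL-10, and could plausibly match or exceed the effect of SEA. Plating equal numbers does not undo them. Myeloid expansion may also increase the carryover of IL-10-producing cells through the magnetic selection, although that is a smaller issue that a purity stain can address.

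If SEA did nothing at all in vivo, the immunised group could therefore still show higher CD86 and IL-10. Restimulating both groups with SEA does not restore specificity, since adjuvant-conditioned cells may remain activated or respond more strongly to any stimulus. Nor is the adjuvant necessarily a simple addition, because its Th1 and Th17 bias can reshape the Th2 and regulatory response that SEA normally induces.

The group difference will measure the combined effect of SEA and Freund's adjuvant, and will most likely overstate activation by the egg antigens themselves. The size of the error cannot be recovered from these two groups, and its direction is less certain for IL-10 than for CD86. The most direct remedy is to compare SEA in PBS with PBS alone, since SEA is immunogenic without adjuvant. If Freund's is retained, the control should receive PBS emulsified in the same complete and incomplete adjuvants, which gives the effect of SEA in that inflammatory setting. Medium-only wells should be included to separate existing activation from the restimulation response.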